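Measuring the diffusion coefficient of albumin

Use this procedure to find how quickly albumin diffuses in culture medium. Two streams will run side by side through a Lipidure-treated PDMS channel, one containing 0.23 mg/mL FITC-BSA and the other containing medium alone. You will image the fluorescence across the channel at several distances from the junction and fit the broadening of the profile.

1. Prepare 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) absolute ethanol/chloroform, working in the hood because chloroform is toxic. The solvent is the key choice. A channel coated from straight ethanol can still bind albumin as a bare one does, whereas the mixture leaves less on the walls. Bound albumin fluoresces too, and the fit would mistake it for protein in solution.

2. Try a brief fill on a spare chip before coating the others. Chloroform swells PDMS, so look for delamination and altered dimensions. The calculation depends on the channel's cross-section.

3. Dry the chips thoroughly to remove solvent. Venting overnight and then applying vacuum is a reasonable first attempt, though that schedule has not been validated. If sterility is needed, autoclave the dry chips for 20 min at 120 °C.

4. Confirm blocking if the PDMS was freshly plasma-oxidised or you used another polymer grade, since the result may differ. Flow 0.23 mg/mL FITC-BSA in medium through coated and untreated channels for 3 h, rinse with water and image at identical settings. The coated one should be clearly dimmer.

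5. If you would prefer ethanol alone, add a channel coated that way to step 4, with all three dried, cleaned and sterilised as in use. Accept it only if it is as dim as the ethanol/chloroform channel and clearly dimmer than the untreated one.

6. Record steady profiles within a few hours, the period over which the benefit is known to hold. Fit each to an error function with standard deviation σ, using positions where the mixing zone is clear of the side walls and has evened out through the depth.

7. Plot σ² against x/U, where x is downstream distance and U is mean velocity. Diffusion gives a slope of 2D. Report D from ethanol/chloroform-coated chips unless ethanol has passed step 5.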